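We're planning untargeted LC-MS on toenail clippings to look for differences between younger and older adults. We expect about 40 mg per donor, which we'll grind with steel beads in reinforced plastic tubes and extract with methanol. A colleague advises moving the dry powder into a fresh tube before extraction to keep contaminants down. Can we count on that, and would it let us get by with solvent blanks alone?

Do the transfer, but keep full process blanks. With hair, moving the dry powder gives less contamination than extracting in the milling tube, although it may not eliminate it. The benefit hasn't been established for nails, but the step is cheap and you have material to spare. It leaves both tube and beads behind, so it doesn't depend on knowing which is the source. Lower background matters because a blank filter can discard real metabolites that overlap with contaminants.

Vacuum-dry the washed clippings to constant mass and mill them dry with cleaned tubes and beads. Pour the powder, without beads, into a clean, tared tube, and weigh it before adding methanol. Don't scrape the milling tube or rinse it into the sample.

A solvent blank cannot show what milling contributes, so mill beads without nail, perform a mock transfer, and process that receiving tube like the others. Remove features below three times their intensity in those blanks. Then correct for uneven powder losses by dividing by each donor's transferred mass, and compare the age groups.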